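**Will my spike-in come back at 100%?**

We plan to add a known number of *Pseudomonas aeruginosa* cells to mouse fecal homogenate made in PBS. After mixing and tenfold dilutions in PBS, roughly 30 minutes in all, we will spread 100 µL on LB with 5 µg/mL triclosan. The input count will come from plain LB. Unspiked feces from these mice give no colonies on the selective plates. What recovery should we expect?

**Best answer**

Most people would fear that gut flora will inflate the count, but your blank plates dispose of that. Look instead at where the cells sit just before selection, because a previous medium can leave a lasting mark on performance. Human stem cells given identical instructions to become vessel progenitors can respond differently according to their earlier growth medium, though no one knows why.

Your previous medium is PBS and your performance is colony formation. A shortfall could easily be misread as bacteria sticking to fecal debris.

Don't count on full recovery. Half an hour in PBS can stop live, normally resistant *P. aeruginosa* growing on LB-triclosan, by an unknown mechanism. Fecal evidence is thin, but expect anything from no loss to about twentyfold, depending on strain and apparently on plating density. Use Vogel–Bonner minimal agar without triclosan, plate several dilutions, and repeat your unspiked control on that medium.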